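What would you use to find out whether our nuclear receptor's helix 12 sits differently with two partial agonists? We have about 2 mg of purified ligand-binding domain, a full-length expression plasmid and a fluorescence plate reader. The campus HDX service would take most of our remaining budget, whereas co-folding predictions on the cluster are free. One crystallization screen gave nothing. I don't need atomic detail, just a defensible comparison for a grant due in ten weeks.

I'd use a coregulator peptide binding assay on your plate reader. It cheaply reports on the surface that helix 12 helps form. Co-folding tends to return the canonical active conformation regardless of ligand efficacy, so I wouldn't rest the comparison on it.

- Order fluorescein-labeled coactivator and corepressor peptides now, choosing known partners of your receptor, such as SRC-1 and NCoR.
- For fluorescence polarization, titrate protein twofold from about 20 µM against 10 nM peptide in 20 µL wells. Compare vehicle, both partial agonists, a full agonist and an antagonist. Three runs should take roughly 1 mg.
- Keep ligands saturating and in excess over protein, so occupancy doesn't explain any difference. Match DMSO at 1% or less and check compound fluorescence.
- Compare peptide affinities with confidence intervals. Different profiles support distinct conformational ensembles, although they are indirect evidence about helix 12, and matching profiles don't prove identical positions.

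If your reader supports TR-FRET and the protein is tagged, that format uses far less material. If it has neither mode, borrow a reader. Your full-length plasmid can provide supporting reporter data in cells.

Aim to decide on HDX by week five. It is worth paying for if the profiles match or the grant needs evidence localized to helix 12. Ask about the queue now, reserve 0.5 mg, and have them confirm helix 12 peptide coverage before you commit.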